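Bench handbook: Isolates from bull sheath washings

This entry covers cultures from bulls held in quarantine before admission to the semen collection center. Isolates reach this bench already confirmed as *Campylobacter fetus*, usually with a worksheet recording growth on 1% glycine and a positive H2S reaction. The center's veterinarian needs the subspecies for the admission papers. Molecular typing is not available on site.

The worksheet lists only one glycine concentration, and it is too low. Subsp. *venerealis* may grow at up to 1.1%, and its biovar intermedius also makes H2S.

1. Prepare 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v) glycine plates. Include blood in the final volume, because 0.1% is just 1 g/L.
2. Inoculate duplicates at McFarland 1 and incubate microaerobically for about three days at 36–37°C, so that endpoints are comparable.
3. Include genotyped *fetus*, *venerealis* and intermedius strains, because the series is unvalidated and evidence for the threshold is slim. Accept runs where all grow at 0% and only *fetus* exceeds 1.1%.
4. Record the highest level showing clear growth. **Never call *fetus* without growth above 1.1%**, or a carrier bull could be admitted.
5. Test selenite reduction and H2S in cysteine medium to complete the profile. Both are positive in *fetus*. Among isolates failing step 4, two positives indicate intermedius and two negatives indicate classical *venerealis*. Repeat unclear or conflicting results.
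6. Refer every admission isolate for genetic confirmation, because these identifications are presumptive and certification depends on them.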